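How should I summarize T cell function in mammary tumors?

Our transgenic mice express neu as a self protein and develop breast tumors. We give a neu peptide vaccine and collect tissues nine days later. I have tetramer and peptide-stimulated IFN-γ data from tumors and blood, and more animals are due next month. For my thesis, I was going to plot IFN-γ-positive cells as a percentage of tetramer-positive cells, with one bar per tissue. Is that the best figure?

Plot the two frequencies next to each other instead. Your bar assumes that tetramer finds every specific cell. Soon after vaccination against self, it can miss more tumor cells than the cytokine assay does, probably because stable binding demands more of the receptors than prolonged stimulation. Your most impaired tissue could get the tallest bar.

With your existing files, include CD3-low and CD8-low events, remove background, and compute relative detection as %tetramer-positive ÷ %IFN-γ-positive. Blood near one with tumor below one suggests that staining misses cells in the tumor. Neither count is the true total.

Next month, measure function directly. Stimulate for five hours with tenfold dilutions from about 1 µg/mL peptide, with brefeldin A for the last four. Scale each curve to its own top dose and check that it levels off. Lower tumor values at middle doses indicate reduced avidity. Also compare IFN-γ brightness, TNF-α coproduction, and CD107a among producers. Add identically digested spleen, because blood can be impaired too.

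This pattern isn't established across models, and long-exhausted cells may reverse it, so let your paired samples decide.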